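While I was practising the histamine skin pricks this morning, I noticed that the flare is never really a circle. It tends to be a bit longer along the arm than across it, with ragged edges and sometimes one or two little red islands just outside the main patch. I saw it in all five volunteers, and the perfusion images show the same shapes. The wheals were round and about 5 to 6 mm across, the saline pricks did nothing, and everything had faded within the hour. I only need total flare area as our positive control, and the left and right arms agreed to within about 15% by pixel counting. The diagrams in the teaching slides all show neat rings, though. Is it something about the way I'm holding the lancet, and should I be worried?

No, your technique sounds fine, and that is what real flares look like. The slides are idealised. The wheal comes from local fluid leakage, so it is fairly round, whereas the flare is an axon reflex that follows branching nerve fibres and the small vessels they dilate. Those are unevenly distributed and tend to run along the forearm, giving an elongated patch with ragged edges and occasional islands.

Wheals of 5 to 6 mm, negative saline pricks and fading within the hour are all as expected, and 15% agreement between arms is good for this measurement.

Carry on with pixel counting, which handles irregular shapes better than calculating area from a diameter. Just keep a few things consistent.

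1. Measure at a fixed time after the prick, such as ten minutes, with the same imaging distance.
2. Use one threshold rule throughout, for example baseline mean plus two standard deviations.
3. Include the islands, since they are part of the flare, and check that your script doesn't keep only the largest connected patch.

When you space sites along the arm, allow extra room for that elongation so neighbouring flares don't merge or run out of the frame.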